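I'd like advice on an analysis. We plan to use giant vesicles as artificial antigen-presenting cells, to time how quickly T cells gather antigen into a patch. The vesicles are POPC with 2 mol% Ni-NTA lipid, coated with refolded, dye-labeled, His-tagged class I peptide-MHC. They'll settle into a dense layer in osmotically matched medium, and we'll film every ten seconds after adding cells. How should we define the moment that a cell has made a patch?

Swelling or bursting in cell medium would be the usual concern, but you've matched the osmolarity. I'd look instead at the assumption that the surface is uniform until your stimulus arrives. Coated surfaces packed together can organize each other, probably because weak attractions become effective among many confined, aligned molecules.

In your dense layer, neighboring vesicles could create patches before any cell lands. A cell arriving beside one would seem to have gathered antigen instantly, so your times would come out too short. Including such patches in the reference intensity would also distort any threshold.

Class I peptide-MHC in this form can make vesicles adhere and collect at their contacts without a receptor, although many similarly anchored proteins stay evenly spread. First image each preparation alone at your working loading. Divide background-subtracted contact intensity by the sum of both free membranes, and treat values above 1 as self-binding if a lipid dye stays near 1.

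For the movies, dilute the vesicles until most stand apart, and record existing patches before adding cells. At each cell contact, divide by that one vesicle's free-membrane intensity, excluding anywhere it touches another vesicle. Define onset as the first sustained rise above the variation at that spot before the cell arrived. Finally, check that the new patches reflect recognition, using a weaker peptide on the same MHC and a readout such as ZAP70 recruitment.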